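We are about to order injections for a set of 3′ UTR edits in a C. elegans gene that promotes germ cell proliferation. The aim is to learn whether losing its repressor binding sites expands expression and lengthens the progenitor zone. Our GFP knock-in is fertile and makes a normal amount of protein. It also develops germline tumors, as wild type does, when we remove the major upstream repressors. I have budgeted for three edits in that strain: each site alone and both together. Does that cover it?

Budget for six lines, with the same three edits also made in untagged worms. They need their own injections because the sites lie too close to GFP to separate by crossing.

Your checks leave room for a slightly weakened fusion. Fertility requires only adequate activity, protein amount does not measure potency, and massive derepression can produce tumors even with an impaired protein. Your site deletions may land near the threshold for a defect, where a small loss of activity could erase the phenotype.

Use the tagged lines for expression. Divide background-subtracted mutant fluorescence by that of the tagged parent at the same age and germline position, and check by RT-qPCR that the edits affect mRNA similarly in both backgrounds.

Measure progenitor zone length in all six lines and both parents, but let the untagged lines answer the biological question. A smaller expansion in tagged animals despite similar derepression suggests interference. How often tags do this is unknown, and yours may be fine. A moderate allele with matching defects in both backgrounds would justify using it for later phenotyping.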